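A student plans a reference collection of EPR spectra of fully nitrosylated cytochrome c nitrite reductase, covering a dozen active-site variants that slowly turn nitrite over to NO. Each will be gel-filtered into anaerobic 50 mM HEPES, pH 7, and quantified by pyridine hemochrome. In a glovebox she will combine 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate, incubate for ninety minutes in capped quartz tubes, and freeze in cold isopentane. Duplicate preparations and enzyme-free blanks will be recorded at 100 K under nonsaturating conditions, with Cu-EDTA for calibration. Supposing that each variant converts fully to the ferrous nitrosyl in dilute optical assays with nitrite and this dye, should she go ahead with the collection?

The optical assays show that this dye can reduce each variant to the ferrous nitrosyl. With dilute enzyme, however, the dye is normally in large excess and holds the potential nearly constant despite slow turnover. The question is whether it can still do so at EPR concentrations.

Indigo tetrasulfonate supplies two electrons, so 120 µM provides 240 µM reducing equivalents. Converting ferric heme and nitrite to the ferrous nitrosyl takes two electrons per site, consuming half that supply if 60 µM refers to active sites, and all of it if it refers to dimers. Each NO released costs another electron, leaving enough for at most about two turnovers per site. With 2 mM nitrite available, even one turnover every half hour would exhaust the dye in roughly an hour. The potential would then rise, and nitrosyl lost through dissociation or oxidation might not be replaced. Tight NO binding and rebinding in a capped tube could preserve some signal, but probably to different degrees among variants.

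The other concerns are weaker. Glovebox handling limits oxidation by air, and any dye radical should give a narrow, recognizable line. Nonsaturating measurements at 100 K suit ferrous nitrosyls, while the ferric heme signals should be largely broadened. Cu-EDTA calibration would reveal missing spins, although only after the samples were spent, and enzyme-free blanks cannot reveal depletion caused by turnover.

What would preserve the nitrosyl once the dye runs low? Extra dye replaces losses only while feeding further turnover, and an earlier freeze may catch slow variants incompletely converted. Rebinding offers a more direct remedy. NO dissociation is reversible, so abundant free NO should recapture ferrous heme before nitrite reoxidizes it, without using another electron. The enzyme can make only a couple of equivalents from this dye, so a large excess has to be supplied.

As written, the collection risks being only partly nitrosylated, and she should change the preparation first. After about thirty minutes of reduction, she should add roughly thirty equivalents of the NO donor DEANO, or 1.8 mM, and incubate capped for another hour before freezing. These are starting values, so her planned Cu-EDTA integration should confirm about one spin per active site for each variant before its spectrum enters the collection.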